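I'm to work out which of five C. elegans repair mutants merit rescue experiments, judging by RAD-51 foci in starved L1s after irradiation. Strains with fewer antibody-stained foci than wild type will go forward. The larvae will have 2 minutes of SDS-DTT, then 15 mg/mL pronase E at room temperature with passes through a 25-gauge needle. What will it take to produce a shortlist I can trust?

An unopened larva would score zero foci, so I can't just borrow wild type's pronase time. I have only anecdotes to go on, but strains may take from about 7 to 30 minutes.

I'll first time fragmentation in masked duplicates of every strain on two days, with equal ages and pellet sizes. I'll look every few minutes from minute 5, adding nine volumes of L15-FBS once fragments and single cells start climbing. Only uniform results will justify one spot-checked time.

I'll shortlist a mutant only if a control antibody reaches its internal cells.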